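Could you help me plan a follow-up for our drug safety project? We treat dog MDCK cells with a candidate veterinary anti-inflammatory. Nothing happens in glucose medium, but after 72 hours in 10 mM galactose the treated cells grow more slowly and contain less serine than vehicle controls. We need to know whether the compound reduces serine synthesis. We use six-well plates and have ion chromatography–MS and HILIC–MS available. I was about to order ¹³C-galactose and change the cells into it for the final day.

Order [U-¹³C₆]glucose instead. Your tracer does not have to be the sugar the cells live on. Galactose enters glycolysis slowly, glutamine tends to label 3-phosphoglycerate (3-PG) weakly, and a medium change disturbs the state you want to measure. Glucose labels 3-PG within minutes, and a three-day-old defect can persist that long.

1. Treat for 72 hours in unlabeled galactose, seeding the drug wells more densely so that final counts match.
2. Find the smallest glucose dose that labels 3-PG well.
3. Deliver it as a small, concentrated addition, leaving the medium and drug in place.
4. Quench separate wells after 10 and 30 minutes, at least in triplicate.
5. Run 3-PG and phosphoserine by ion chromatography and serine by HILIC. After natural-abundance correction, divide M+3 by the total of M+0 through M+3.

Comparable 3-PG labeling with reduced product labeling suggests inhibition beyond 3-PG, though it gives no absolute flux on galactose.

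Support for this design is narrow, and glucose might reverse your drug's effect quickly. Harvest unspiked wells too, since raised 3-PG with low phosphoserine and serine would support a pre-existing block.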